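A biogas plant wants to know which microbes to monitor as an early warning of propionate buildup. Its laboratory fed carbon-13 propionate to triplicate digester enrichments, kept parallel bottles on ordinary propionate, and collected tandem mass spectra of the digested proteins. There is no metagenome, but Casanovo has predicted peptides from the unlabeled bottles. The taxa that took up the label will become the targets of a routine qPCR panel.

Keep only predictions scoring above 0.99 before searching for labeled peptides. The reason starts with fragmentation: missing peaks let several same-mass sequences explain one spectrum. Wrong predictions were fitted to your spectra, so they can beat both decoys and the true peptide. A propionate consumer's label then goes to another taxon or none, and your panel may omit it. Deleting that match later restores nothing, whereas excluding competitors beforehand can gain more than it costs. Evidence for this cutoff is limited, so search afresh at several, maximizing replicated labeled peptides matching plausible organisms.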